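When you estimate trophic position (TP) from amino acid δ15N, the standard equation probably places spiders too low. It assumes that each trophic step widens the difference between glutamic acid and phenylalanine (Glx−Phe) by about 7.6‰, but streamside wolf spiders and long-jawed orb weavers appear to add much less. The size is uncertain, but at the working value of 1.89‰, the standard equation loses three quarters of a level.

External digestion and guanine accumulation are possible causes. So is a protein-rich diet, which would affect other predators too. Either way, you can count the spider's step separately:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

β_mix = 3.4 × f − 8.4 × (1 − f)

This assumes one spider step in the chain. Here, β_mix is the producers' Glx−Phe difference, and f is the share of dietary protein derived from algae rather than C3 plants. Estimate f for spiders and prey, because an error of 0.1 shifts TP by about 0.15. One way combines essential amino acid δ13C with fatty acids, after confirming that aquatic prey rely on algae.

Propagate uncertainty in f, the measurements and the constants, using standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β. Avoid calibrating β by assuming that prey sit at TP 2. On stream banks, common detritivores and some nominal herbivores score half to one level higher, possibly through microbial steps and omnivory, which such calibration would erase.

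The standard equation, TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64, remains right for algae-grazing stream insects such as mayflies. It also serves for differences among spiders, since the correction raises them all equally. Under either equation, streamside spiders in litter-based food chains score about one level above those in algal chains.

Low enrichment is not established across spider families or habitats, so check it in other systems. Where diet is known to come from one source, subtract the lowest-level prey's Glx−Phe difference from the spiders', using several replicates and ideally another predator of the same prey for comparison. If the spider gap is ambiguous or near 7.6‰, report both equations, since hidden trophic steps can widen it. If it is near 2‰, and by default for streamside wolf spiders and long-jawed orb weavers, calculate TP with the separate spider term.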